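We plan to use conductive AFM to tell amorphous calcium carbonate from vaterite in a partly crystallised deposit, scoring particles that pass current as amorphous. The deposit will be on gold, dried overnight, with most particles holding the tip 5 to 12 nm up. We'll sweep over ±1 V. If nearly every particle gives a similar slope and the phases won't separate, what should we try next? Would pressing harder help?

Your sorting rule relies on one class staying silent while barely keeping two electrodes apart. Whenever a signal common to both classes gets through, it can bury the difference between them.

In this kind of measurement, that signal may be leakage between tip and substrate. Nobody is sure how it arises, but it can survive drying and extend to roughly 20 nm, about ten times the range of tunnelling. Insulating vaterite would then be scored as amorphous, and you would underestimate crystallisation. Pressing harder could narrow the gap further. Not every lab sees leakage at such heights, so test this explanation before adopting it.

Make separate samples of pure vaterite and of gold particles, ranging from your lowest heights to well beyond 20 nm. Keep the substrate, tip type, drying and settings unchanged. At each point, record how far the tip sits above the substrate and fit the slope around zero bias. Look for the height at which vaterite becomes indistinguishable from noise while gold remains strongly conducting, and score only isolated particles taller than that, after confirming that known amorphous particles conduct at those heights (loose amorphous piles can read as insulating). If vaterite conducts even at large heights, look for adsorbed water or contamination. If your deposit lies wholly below the cutoff, leave those particles unassigned and identify their phase another way, such as electron diffraction.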